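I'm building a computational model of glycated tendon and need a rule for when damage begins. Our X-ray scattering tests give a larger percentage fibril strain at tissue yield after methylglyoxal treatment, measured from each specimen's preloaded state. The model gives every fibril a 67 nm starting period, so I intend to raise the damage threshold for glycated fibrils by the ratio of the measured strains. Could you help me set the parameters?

Compare the measured preload periods, D₀, before raising that threshold. Strong methylglyoxal treatment can shorten D₀ by 1–2 nm, much of a native fibril's extension to yield. The extra strain may just recover that shortening, and applying it to a shared 67 nm start would exaggerate the period glycated fibrils reach.

Recover each specimen's yield period as D = D₀(1 + strain), with strain as a fraction. If the baselines differ, give each group its own D₀, set thresholds in absolute D, and take stiffness from the maximum slope of smoothed fibril stress against D, in MPa/nm.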